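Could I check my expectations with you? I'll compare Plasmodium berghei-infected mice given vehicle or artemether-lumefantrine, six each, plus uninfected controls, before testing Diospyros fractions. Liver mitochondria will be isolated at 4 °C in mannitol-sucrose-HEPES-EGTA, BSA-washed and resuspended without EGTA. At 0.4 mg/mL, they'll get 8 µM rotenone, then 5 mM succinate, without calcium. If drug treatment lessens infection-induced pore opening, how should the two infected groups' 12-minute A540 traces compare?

I start from what A540 measures here, which is mostly light scattered by mitochondria. When the pore opens, sugars and water enter, the matrix swells and absorbance falls. Succinate with rotenone keeps the organelles energized. With no added calcium, I am watching spontaneous opening, supported by endogenous and trace calcium once EGTA is gone. Healthy mitochondria should largely resist that, while those sensitized by infection can swell.

Could isolation damage produce or conceal the same signal? It would have to swell or disable a large share of the mitochondria, or affect one group much more than another. Cold isolation with EGTA and a BSA wash limits calcium loading and fatty acid injury, so I doubt it would dominate. The uninfected preparations also test this directly, since they should hold steady without calcium and swell when a separate aliquot receives it.

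I also wonder about hemozoin, which accumulates in infected liver, can sediment with mitochondria and absorbs at 540 nm. It should add an essentially constant background over twelve minutes, so it could shift the starting value but would hardly create a progressive fall. I would compare absolute changes in A540 and keep the starting readings visible. If there were no pore opening at all, I would expect near-flat traces in every group, or slight drift that cyclosporin A does not prevent.

So, if treatment lessens infection-induced opening, I expect the infected vehicle group to show the steeper, larger fall in A540 over twelve minutes. The artemether-lumefantrine group should decline less, lying closer to the nearly flat uninfected trace. A parallel aliquot with about 1 µM cyclosporin A should suppress the extra decline, confirming that it reflects the pore.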